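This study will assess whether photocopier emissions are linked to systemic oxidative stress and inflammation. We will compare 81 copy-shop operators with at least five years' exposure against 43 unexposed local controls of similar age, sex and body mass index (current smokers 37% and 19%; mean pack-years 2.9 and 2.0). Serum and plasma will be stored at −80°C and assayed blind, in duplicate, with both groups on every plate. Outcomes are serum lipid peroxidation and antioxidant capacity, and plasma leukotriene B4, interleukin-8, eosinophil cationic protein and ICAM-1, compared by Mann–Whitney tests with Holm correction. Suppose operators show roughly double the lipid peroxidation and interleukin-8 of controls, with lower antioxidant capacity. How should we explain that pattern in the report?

Smoking is the obvious competing explanation, since it raises oxidative and inflammatory markers and is twice as common among operators. What matters, however, is the absolute excess of 18 percentage points. If smoking doubled a marker, the operators' mean would exceed the controls' by a factor of 1.37/1.19, or about 15%. Even a tripling would give only about 26%. With cumulative consumption as light and similar as 2.9 and 2.0 pack-years, smoking could contribute modestly but cannot plausibly produce a twofold difference.

The assays also deserve consideration. Common peroxidation and antioxidant tests were worked out on relatively simple preparations and adapted to blood. They assume comparable background chemistry, because haemolysis and lipids affect peroxidation readings and urate dominates many antioxidant measurements. Both groups here supply ordinary human serum, are similar in age, sex and body mass index, and share storage conditions and plates. Inhaled toner would not reach blood in amounts sufficient to interfere optically. An artefact large enough to double one group's readings is therefore unlikely, particularly when an independent immunoassay for interleukin-8 points the same way.

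Attribution is less certain than the difference itself. Copy-shop work may also involve paper dust, solvents or roadside air, and this comparison does not separate those from machine emissions. That limits how specifically the cause can be named without undermining the occupational association.

The report should describe the pattern as evidence of greater systemic oxidative stress and inflammation in long-term operators, consistent with exposure to photocopier emissions. The likely mechanism is that ultrafine particles, ozone and volatile compounds provoke airway oxidant production, which consumes antioxidants, oxidises lipids and induces interleukin-8. It should state that the smoking imbalance is far too small to explain the result, show the non-smoker comparison in support, and present the finding as a cross-sectional association.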